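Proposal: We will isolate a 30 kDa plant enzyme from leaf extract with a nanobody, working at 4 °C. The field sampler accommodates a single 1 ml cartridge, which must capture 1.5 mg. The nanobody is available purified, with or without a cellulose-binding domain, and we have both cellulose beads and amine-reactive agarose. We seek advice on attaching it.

Review: With cartridge size fixed, the number of binders matters as much as their activity. Fused anchors can improve activity while lowering that number, probably because they cover extra surface. Your cellulose-binding domain could do this, leaving an elegantly oriented cartridge that overflows.

Anchoring streptavidin on dextran can give half the capacity of amine coupling. For your materials that is only a suspicion, and the order could reverse, so prepare both resins.

Express each density in nmol per ml of settled beads, using the entire fusion's mass where appropriate. Overload with enzyme at the sampler's contact time, and calculate enzymes bound per nanobody from input minus flow-through and washes. Choose the larger product of those two figures, provided that the enzyme elutes. Your 1.5 mg is 50 nmol, so loading to 80% requires a product of at least 63 nmol/ml.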